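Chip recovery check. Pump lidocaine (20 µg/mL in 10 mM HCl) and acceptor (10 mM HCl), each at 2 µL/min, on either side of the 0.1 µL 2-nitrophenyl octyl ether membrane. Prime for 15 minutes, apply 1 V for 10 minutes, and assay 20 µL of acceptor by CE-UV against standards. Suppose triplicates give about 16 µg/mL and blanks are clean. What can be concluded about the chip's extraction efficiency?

Recovery is the amount leaving in the acceptor divided by the amount supplied in the sample. Because the two flows are equal, this is simply the ratio of concentrations. In 10 minutes, 20 µL of sample delivers 400 ng of lidocaine, and 20 µL of acceptor at 16 µg/mL contains 320 ng. The clean blanks argue against carryover or an interfering peak contributing to that amount.

Lidocaine is lipophilic as a free base, so some might stay in the organic membrane and make the chip look less efficient. However, the membrane volume is only 0.1 µL, one two-hundredth of the sample volume processed. Holding the missing 80 ng would require about 800 µg/mL in the solvent, forty times the feed concentration. Both aqueous streams are near pH 2, roughly six units below lidocaine's pKa, so the drug is almost entirely protonated and favours water. The field drives the cation across, and the flowing acidic acceptor continually removes it. Even at a membrane concentration equal to the feed, only 2 ng would be held, or 0.5% of the input. Retention is therefore too small to change the interpretation, and recovery in any case counts only drug that reaches the acceptor.

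Most of the remaining fifth probably leaves in the sample outflow, having not reached or crossed the membrane during its short passage through the chip. There is no enrichment, as expected with equal flows, since even complete transfer would give only 20 µg/mL.

The chip extracts lidocaine into the acceptor with an efficiency of about 80% at 1 V and 2 µL/min from this acidic sample, equivalent to about 32 ng per minute. Report that figure with the standard deviation of the triplicates.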